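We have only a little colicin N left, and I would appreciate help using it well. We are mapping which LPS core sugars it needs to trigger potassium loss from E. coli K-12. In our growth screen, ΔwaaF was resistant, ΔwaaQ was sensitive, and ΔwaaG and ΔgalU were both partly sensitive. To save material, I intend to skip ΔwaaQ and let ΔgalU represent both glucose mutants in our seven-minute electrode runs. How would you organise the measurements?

Pilot all four mutants on the electrode before dropping any, because growth can misrank them in either direction. Above all, keep ΔwaaG. It lacks the glucose transferase and should stay flat, whereas ΔgalU lacks only a precursor supplier and responds almost like the parent. Residual receptor is the likely reason, though it needs measuring. The branch mutant ΔwaaQ can show reduced efflux despite looking sensitive by growth. Use ΔwaaF as your safest negative control.

The cost is small, since 100 molecules per cell for five billion cells is only 0.83 pmol per run. Put washed, mid-log cells in 6 ml of low-salt buffer at 37°C and allow about five minutes for potassium uptake. Add colicin a minute after the baseline stabilises, then read every five seconds.

Zero at addition, subtract untreated drift, and divide each initial slope by the parent's. Classify from at least three independent runs, counting only strains that match their untreated controls as non-responders. If ΔgalU responds, compare its LPS with that of ΔwaaG before calling glucose unnecessary.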